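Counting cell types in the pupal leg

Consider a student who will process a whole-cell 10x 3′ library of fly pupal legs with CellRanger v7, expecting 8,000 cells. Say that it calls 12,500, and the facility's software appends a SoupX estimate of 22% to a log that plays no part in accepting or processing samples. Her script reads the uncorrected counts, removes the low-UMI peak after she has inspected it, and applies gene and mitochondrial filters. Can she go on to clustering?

She can proceed as planned. Surplus low-UMI calls in pupal leg libraries can raise SoupX's estimate, which matters when that figure determines how many counts are subtracted or whether a library is accepted. Here it determines neither. Her analysis starts from uncorrected counts, and her filters remove the low-UMI barcodes before they can form clusters. Rerunning CellRanger with a cap would serve only to revise a number that nobody uses. She should cluster the filtered cells, identify the clusters by their markers, and count the cells of each type.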